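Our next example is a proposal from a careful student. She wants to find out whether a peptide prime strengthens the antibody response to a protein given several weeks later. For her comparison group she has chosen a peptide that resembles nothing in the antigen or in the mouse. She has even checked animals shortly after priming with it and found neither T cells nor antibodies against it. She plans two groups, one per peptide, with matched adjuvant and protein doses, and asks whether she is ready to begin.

She needs another group, primed with adjuvant and no peptide. Her checks stopped before the protein was given, so they say little about what happens afterward. A peptide that passes both can still leave the eventual titer about three times lower. Against that lowered baseline, a test peptide that does nothing looks like a success. The evidence is sparse and the mechanism unproven, so she must check her own control through the entire schedule.

Have her run the three groups side by side and analyze log10 titers by ANOVA with Tukey intervals. Test minus adjuvant measures enhancement. Adjuvant minus control measures suppression. Her two-group plan would have given her only their sum. Ten raised to either difference gives its fold change.

She may claim a benefit if the test group beats both others. If it is level with adjuvant alone while the control falls below, she has found suppression. Imprecise estimates leave the question open. And she should look again for antibodies to the control at the final bleed, when they may have appeared.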